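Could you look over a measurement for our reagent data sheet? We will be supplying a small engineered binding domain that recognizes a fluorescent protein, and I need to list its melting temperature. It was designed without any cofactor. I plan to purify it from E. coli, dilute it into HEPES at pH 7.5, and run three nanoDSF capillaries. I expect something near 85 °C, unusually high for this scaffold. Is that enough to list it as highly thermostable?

Add a Chelex-treated comparison before printing that number. Three capillaries from one stock will tell you how that preparation melts, but they cannot tell you whether the protein is that stable unaided. A fungal muramidase's cell-wall-binding domain, which has no known metal requirement either, melts lower after chelation, most likely because traces of metal were stabilizing it. Your scaffold may differ, but its high Tm is reason enough to look.

Divide the batch in two. Rinse the resin and equilibrate it in your HEPES buffer until the pH stops drifting. Rotate one portion of protein, and a separate supply of buffer, with about 50 mg of resin per mL for an hour. Recover the liquids into metal-free tubes, bring both portions to the same pH and concentration, and run three capillaries of each together.

Agreement means your original measurement stands. If the treated portion is clearly lower, see whether 1 mM pH-matched EDTA brings the untreated portion down too, and whether equimolar zinc rescues the treated one. With both confirmed, list the treated Tm and state the treatment on the sheet.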